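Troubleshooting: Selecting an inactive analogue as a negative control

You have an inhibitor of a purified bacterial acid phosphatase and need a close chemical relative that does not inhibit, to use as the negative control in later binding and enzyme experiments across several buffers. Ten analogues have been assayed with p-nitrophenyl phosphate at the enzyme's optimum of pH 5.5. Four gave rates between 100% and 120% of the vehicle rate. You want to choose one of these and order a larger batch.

Likely difficulty: These four have only been shown not to inhibit at pH 5.5. A ligand that looks inert or stimulatory there can inhibit at pH 8, so your negative control could turn out to be an inhibitor in the later buffers.

Action: Before ordering, assay the analogues and the parent inhibitor at pH 5.5, at pH 8 in phosphate-free buffer, and at any other pH you will use. Test 100 µM, and also 1 mM if they dissolve. Establish a linear time course in each buffer, extending the incubation where the enzyme is slow. Quench timed samples in NaOH and read at 405 nm. Subtract enzyme-free blanks and calculate relative activity as the rate with compound divided by the vehicle rate at that same pH.

Decision: Choose an analogue that stays within control scatter in every condition separately. Reclassify any that reproducibly inhibits anywhere as an inhibitor. Reproducible stimulation also disqualifies a control, since it suggests an interaction.

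Limits: Support for such reversals is sparse, and it cannot predict which analogues will change. Only measuring each one settles that.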